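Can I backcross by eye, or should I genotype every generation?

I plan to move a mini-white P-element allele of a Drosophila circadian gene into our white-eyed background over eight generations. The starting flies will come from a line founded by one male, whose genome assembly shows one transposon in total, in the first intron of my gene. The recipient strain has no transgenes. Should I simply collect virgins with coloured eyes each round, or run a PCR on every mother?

Most people would just collect the pigmented virgins, and here that is right. Eye colour can mislead when an unverified stock carries a second mini-white insertion, which may separate during backcrossing and give darker eyes than the intended allele. For such a stock, you would keep each shade separately and choose by PCR across the transposon–gene junction. Your assembly already shows a single insertion at the correct site, so pigment follows your allele. Differences in shade with age or sex need no separate lines. Backcross by eye and skip the PCR on each mother.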